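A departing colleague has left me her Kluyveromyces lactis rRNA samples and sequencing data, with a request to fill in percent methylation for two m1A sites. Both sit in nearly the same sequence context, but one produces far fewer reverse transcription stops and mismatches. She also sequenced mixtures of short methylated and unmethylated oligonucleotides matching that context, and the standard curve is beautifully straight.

That straight line describes the oligonucleotides. In native rRNA, either site might let the enzyme insert the correct T more often, hiding its methyl groups. Reading both off one curve could make a heavily modified site look mostly bare. Folding is the suspected reason, though that is untested and the evidence for unequal detection is slim.

What can I enter now? I take the fraction of reads at the 3′ neighbour that terminate there, a, and the mismatch fraction at the site, m, to get s = a + (1 − a)m. Once I have confirmed m1A and corrected for background, ideally with knockouts, s is a minimum, assuming unbiased cDNA recovery. Two minima cannot rank the sites.

For actual percentages, I need to isolate each site on its own fragment from her samples and request nucleoside LC-MS with an isotope-labelled standard. Occupancy is m1A/A times the fragment's adenosine count, good to roughly 10%. I will check the sum against intact rRNA, then compare each s/occupancy with her slope to see whether it transfers.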